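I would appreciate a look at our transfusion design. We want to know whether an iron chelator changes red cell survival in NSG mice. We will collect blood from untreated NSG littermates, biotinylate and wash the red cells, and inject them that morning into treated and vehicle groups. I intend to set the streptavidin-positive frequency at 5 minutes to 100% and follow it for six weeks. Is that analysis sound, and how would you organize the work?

Your analysis is sound. A 5-minute reference misleads when NSG mice receive human cells, which are partly sequestered before that bleed and, in leukocyte-enriched whole blood, can rebound above 100%. Your donors are NSG littermates. Fresh, gently handled red cells from the same strain mix into the circulation and stay there, so the first bleed is a fair starting value.

1. Pool the donor blood and label it as one batch, so both groups receive cells of the same age and handling. Confirm that labeled cells separate cleanly from unlabeled cells on the cytometer.
2. Match recipients for age, sex and weight, and give each the same dose. Note any injection that leaks, because it may leave too few labeled cells to count late in the experiment.
3. Bleed each mouse at 5 minutes, at 24 hours and then weekly. Take only a few microliters, since heavy sampling removes labeled cells and stimulates new production.
4. Stain with fluorescent streptavidin, keep the gates constant, and collect more events as the labeled population shrinks.
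5. Calculate survival for each mouse as 100 × (labeled frequency at time t) / (labeled frequency at 5 minutes).
6. Plot each animal separately and read off when it crosses 50%. Check any fitted value against that crossing, then compare the groups with the mouse as the unit of analysis.

Expect a gradual decline over weeks, as mouse red cells live for roughly 40 days. Take a blood count at the beginning and end as well, because a chelator could alter red cell production and thereby shift the total against which you measure frequency. If total counts remain comparable, an earlier crossing in the treated group can be read as shorter survival.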